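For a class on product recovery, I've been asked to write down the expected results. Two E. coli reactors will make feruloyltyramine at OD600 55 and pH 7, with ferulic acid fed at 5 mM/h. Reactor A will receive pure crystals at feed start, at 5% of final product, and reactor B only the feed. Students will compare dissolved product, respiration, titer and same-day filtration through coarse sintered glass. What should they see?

It is tempting to predict everything from the concentration curve, with gentler precipitation giving bigger crystals and faster drainage. But that assumes something about particle number. When growth is offered a multitude of starting points, the solution can stay near saturation while every particle stays small.

A's crystals probably act that way, though sizes haven't been measured and the evidence is slim. An answer sheet favouring A would have students blaming their technique for a clogged funnel.

I'll predict that A stays below about 0.4 mM dissolved product, while B peaks at 1.4–2 mM before falling to around 0.2 mM. Both should show a temporary drop in respiration, with A recovering more readily, and both should reach about the same titer. B should filter well, and A is likely to clog.

B will therefore be the method that I teach: let feruloyltyramine supersaturate and nucleate by itself, wait out the respiration dip, and vacuum-filter the fresh broth through 16–40 µm glass. Students will rank the reactors by filtration time and recovery, and I'll schedule the harvest for the morning of the class.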